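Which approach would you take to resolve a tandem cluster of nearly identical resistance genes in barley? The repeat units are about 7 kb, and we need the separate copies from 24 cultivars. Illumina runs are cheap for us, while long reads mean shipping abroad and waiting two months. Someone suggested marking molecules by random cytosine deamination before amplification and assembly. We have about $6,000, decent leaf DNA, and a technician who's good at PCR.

I'd ship the DNA for long reads. Deamination marking can distinguish near-identical molecules, but tuning the mutation rate and assembly could easily take over two months, and resolving individual units won't necessarily give you their order.

First, look at the cluster in the barley pangenome assemblies, which may already include some of your cultivars. Use them to design primers in conserved sequence, then amplify the 7 kb units with a high-fidelity long-range polymerase, about 50 to 100 ng of DNA and 25 cycles. Generous extension times and few cycles limit chimeras. Run two independent reactions per cultivar, preferably with different primer pairs, barcode them and pool everything on one PacBio HiFi run. That should fit your budget, but get a quote. Trust variants found in both reactions.

While you wait, measure copy number by ddPCR or Illumina depth against single-copy genes, because identical copies collapse into one sequence and primer mismatches can hide others.

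If you need the order of the copies, use Cas9 enrichment from unique flanks with nanopore sequencing on a few representative haplotypes. That needs several micrograms of very long DNA and works best for clusters of tens of kilobases. Whole-genome HiFi for all 24 is well beyond $6,000.

Deamination becomes attractive if you'll do this routinely. In that case, pilot it on Morex, where you can check the answer. Mark the molecules by copying with equal dCTP and 5-methyl-dCTP, then convert with TET2 and APOBEC, since bisulfite breaks templates this long. Keep that nucleotide mix in the PCR afterwards too, as long converted templates can fail with ordinary dNTPs. The benefit at your locus is uncertain, so run both side by side.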